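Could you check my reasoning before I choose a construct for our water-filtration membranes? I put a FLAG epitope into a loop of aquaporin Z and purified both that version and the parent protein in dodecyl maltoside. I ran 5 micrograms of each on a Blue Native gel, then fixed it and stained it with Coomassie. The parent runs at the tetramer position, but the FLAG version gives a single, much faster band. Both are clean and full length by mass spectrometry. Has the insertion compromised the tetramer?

The usual reading takes a missing large band as lost complex, which can mislead on immunoblots because antibodies may bind one assembly state and miss another. You stained purified protein directly, however, so your bands do not depend on epitope exposure, and the usual reading holds.

Report that the insertion impairs tetramer formation or stability under these detergent and gel conditions. You need no antibody comparison to say so. Confirm the pattern with a fresh preparation, move the tag to a terminus or another loop, and screen the replacement on the same kind of gel.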